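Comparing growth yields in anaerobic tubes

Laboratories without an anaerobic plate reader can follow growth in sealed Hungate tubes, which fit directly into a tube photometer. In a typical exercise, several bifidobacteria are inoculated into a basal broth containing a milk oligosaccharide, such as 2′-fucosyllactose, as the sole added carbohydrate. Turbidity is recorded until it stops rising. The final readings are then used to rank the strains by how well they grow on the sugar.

The conventional procedure puts 2% (w/v) carbohydrate in every tube, on the assumption that an excess guarantees full yield. That assumption can fail. Biomass may pass through a maximum at a much lower concentration, and a reading at 2% can miss nearly half of it. Replicate tubes cannot expose this error, and choosing one very low concentration risks starving the culture.

The essential step is therefore a concentration series. Prepare tubes at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, balancing the sugar stock with water so that broth strength stays equal. Inoculate a known utilizer and several test strains at the same density, with lactose and sugar-free controls. Read three independent cultures per condition regularly for about 72 hours, because an apparent plateau may precede further growth.

Subtract the blanks and plot final OD against concentration. Conduct the wider screen near the maximum, retaining a second concentration for strains with different optima. For 2′-fucosyllactose, 0.6–0.8% is a provisional choice. Any strain headed for a weak or moderate grade needs its own series, with the peak confirmed on another occasion. Then calculate:

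Shortfall = 1 − (OD at the screening concentration / peak OD)

Report both readings, their concentrations and whether the grade changes. A result from a single concentration should state that it may underestimate maximum yield.

The shape of the plot also guides interpretation. A simple ceiling set by acid or nutrients produces a flat top and does not account for a downturn. Investigate a downturn by measuring pH before and after growth, assaying unused sugar, running the same series with lactose, and changing the substrate source.

This effect has limited documentation and no established mechanism. Osmotic stress, impurities and pH have not been excluded. The position and height of the peak must therefore be measured for the strain and medium in use, and no fixed correction applies.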